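A cell biologist would naturally assume that if bafilomycin stops lysosomes digesting, a protein bound for lysosomes will pile up inside them. After long treatment it can collect in the Golgi instead. The pump that the drug inhibits acidifies the Golgi as well, which probably stalls the protein's departure, so delivery to lysosomes is underestimated.

A microbiologist would likewise expect aminooxyacetate, an inhibitor of a sulfide-making enzyme, to lower a culture's hydrogen sulfide. It can raise it, probably by disabling related enzymes that use the same cofactor and consume sulfide. In each case the drug seems to act in two places, and the measurement blends them.

Now try a prediction.

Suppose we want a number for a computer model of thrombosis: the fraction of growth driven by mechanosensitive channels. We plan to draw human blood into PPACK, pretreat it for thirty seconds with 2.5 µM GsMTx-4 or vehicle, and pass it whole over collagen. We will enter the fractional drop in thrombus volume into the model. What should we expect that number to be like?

Again we are reading one drug as one process, so ask what else it touches and which way that pushes. Our counterpart to the Golgi pump and the sulfide consumers is P2X1, a channel opened by ATP. No analogy could tell you that; you have to know it. Unlike the sulfide consumers, it promotes what we measure. Expect a large drop, perhaps a half to two-thirds, and expect that it may give the model too much mechanosensing.

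At 2.5 µM, GsMTx-4 removes about 40% of the P2X1 calcium response, and full P2X1 block by itself shrinks these thrombi by roughly a third. You can't just subtract a correction, because the pathways can overlap. Add two arms, 1 µM NF449 alone and NF449 with GsMTx-4. Give the modeller the fractional drop between those two, labelled as measured with P2X1 blocked.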